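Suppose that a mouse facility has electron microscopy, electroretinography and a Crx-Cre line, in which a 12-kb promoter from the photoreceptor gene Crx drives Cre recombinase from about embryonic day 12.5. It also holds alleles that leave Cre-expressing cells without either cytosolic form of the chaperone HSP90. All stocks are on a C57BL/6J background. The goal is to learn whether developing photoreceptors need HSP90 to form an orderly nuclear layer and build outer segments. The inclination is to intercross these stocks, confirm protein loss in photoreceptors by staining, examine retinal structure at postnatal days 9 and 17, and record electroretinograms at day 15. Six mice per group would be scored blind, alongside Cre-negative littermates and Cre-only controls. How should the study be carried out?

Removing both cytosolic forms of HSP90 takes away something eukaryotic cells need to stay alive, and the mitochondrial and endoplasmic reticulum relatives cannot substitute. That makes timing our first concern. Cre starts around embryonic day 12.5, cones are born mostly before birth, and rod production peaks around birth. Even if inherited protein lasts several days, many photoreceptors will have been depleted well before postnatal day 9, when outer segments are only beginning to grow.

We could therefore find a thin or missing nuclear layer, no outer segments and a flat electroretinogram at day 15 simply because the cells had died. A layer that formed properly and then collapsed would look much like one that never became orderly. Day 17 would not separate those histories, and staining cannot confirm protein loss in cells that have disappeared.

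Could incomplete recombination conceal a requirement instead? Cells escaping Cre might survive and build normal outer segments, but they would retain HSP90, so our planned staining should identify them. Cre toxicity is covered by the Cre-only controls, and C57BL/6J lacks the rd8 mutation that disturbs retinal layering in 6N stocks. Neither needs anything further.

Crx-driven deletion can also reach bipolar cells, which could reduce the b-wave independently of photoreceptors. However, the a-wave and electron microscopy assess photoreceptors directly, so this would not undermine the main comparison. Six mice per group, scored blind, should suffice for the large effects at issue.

But if every cell needs HSP90, where else might this promoter fragment remove it? The pigment epithelium matters most, because photoreceptors depend on it for their organisation and upkeep. Neither control group would reveal damage caused by deletion there. We cannot infer a transgene's reach from its length, and here we must rely on the limited experimental evidence on these lines. The 12-kb driver recombines in pigment epithelium and outside the eye, and deleting HSP90 with it can cause retinal whorls and systemic illness. The 219-kb BAC-Crx-Cre spares the epithelium. Epithelial damage is only the suspected cause of the whorls, but it would prevent us from assigning disorder to photoreceptors.

We should obtain BAC-Crx-Cre and run the planned crosses, controls and measurements with it. A tdTomato reporter cross should first confirm labelled photoreceptors and unlabelled pigment epithelium. We should also add an earlier age with a cell-death stain, to separate failed construction from loss. We can then be reasonably confident that defects originate within the neural retina.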